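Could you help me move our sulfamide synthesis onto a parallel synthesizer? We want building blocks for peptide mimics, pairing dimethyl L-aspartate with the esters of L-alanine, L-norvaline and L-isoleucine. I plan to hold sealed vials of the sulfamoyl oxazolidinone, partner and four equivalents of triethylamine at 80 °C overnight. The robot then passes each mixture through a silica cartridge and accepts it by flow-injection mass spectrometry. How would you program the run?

Change the chemistry first. Overnight heating with base may give diastereomers, which your cartridges will probably pass and your mass check will accept. Prepare the aspartate sulfamoyl chloride off the robot, heating the hydrochloride with sulfuryl chloride and no base under a gas trap. After workup, dispense it with each partner hydrochloride into ice-cold dichloromethane, add triethylamine last, and allow 30 minutes at room temperature. Hot base is only the suspected culprit, so check every crude product by NMR or validated HPLC, and have doubled signals trigger a ratio measurement.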